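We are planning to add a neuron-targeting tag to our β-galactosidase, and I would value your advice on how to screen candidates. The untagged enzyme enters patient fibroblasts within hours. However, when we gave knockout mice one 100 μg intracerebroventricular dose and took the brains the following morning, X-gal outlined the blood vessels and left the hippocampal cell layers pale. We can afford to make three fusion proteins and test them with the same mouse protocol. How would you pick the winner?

First find out whether you need a tag. Blue vessels with pale neurons are expected the morning after dosing, even with enzyme that will reach neurons. Their staining develops at about two days, far behind uptake in a dish. Your present screen could reject all three fusions along with a perfectly useful parent.

1. Repeat the untagged enzyme at the same dose, taking most brains at 48 hours and the remainder at 72 to 96 hours. Onset is only loosely established, and the later animals cover a longer lag.

2. Assess CA3 and the other neuronal layers apart from vessels, with wild-type and untreated knockout sections in each staining run.

3. Blot leftover tissue. A band roughly 20 kDa below the precursor indicates lysosomal processing, though it cannot tell you in which cells.

4. Commission fusions only if neuronal staining is still inadequate at those later times.

If you do proceed, pilot each fusion over several days, because a tag could alter transport or stability. Then rank neuronal staining against the parent at matched times of at least 48 hours.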